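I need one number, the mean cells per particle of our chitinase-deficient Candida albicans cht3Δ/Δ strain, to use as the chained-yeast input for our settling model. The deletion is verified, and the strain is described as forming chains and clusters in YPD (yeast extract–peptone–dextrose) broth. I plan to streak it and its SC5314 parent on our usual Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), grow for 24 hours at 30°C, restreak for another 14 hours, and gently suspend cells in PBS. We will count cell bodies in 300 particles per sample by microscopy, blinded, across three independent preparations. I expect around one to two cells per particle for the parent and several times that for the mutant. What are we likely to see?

Your expectation needs the mutant to leave daughters attached under your growth conditions, those attachments to survive suspension, and the counts to capture them.

The counting should be adequate, since 300 particles in each of three blinded preparations would readily show a severalfold difference. Gentle suspension in PBS is unlikely to break an undigested chitin septum, and 30°C without an inducer should give mostly yeast. One to two cells per particle is reasonable for the parent.

The weak point is whether the chains form and persist at all. Your verification establishes the deletion, but the chaining description comes from YPD broth. Winge agar has a tenth of the usual glucose, no peptone, and cells growing in crowded colonies. Chain length reflects a balance between division, which adds cells, and separation, which removes them. Losing Cht3 slows separation, but Cht2 and septal glucanase activity remain. Rapid growth in rich broth can outpace that residual separation, whereas slower growth on a lean plate may let it catch up. The 14-hour restreak gives you fresher cells, but does not reproduce broth conditions. Cells scraped from agar can also stick together without being chained, so even a raised count could misrepresent the particles you mean to model.

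I would therefore expect the mutant on Winge to be less chained than you predict, quite possibly mostly singles and pairs close to the parent. Some chaining may persist, and I cannot give a reliable mean without a measurement. You could end up with a precise number that does not describe chained yeast.

Grow both strains to mid-exponential phase in YPD broth at 30°C instead, check under the microscope that the mutant has formed chains, and then suspend and count as planned. Use that mean for the settling model.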